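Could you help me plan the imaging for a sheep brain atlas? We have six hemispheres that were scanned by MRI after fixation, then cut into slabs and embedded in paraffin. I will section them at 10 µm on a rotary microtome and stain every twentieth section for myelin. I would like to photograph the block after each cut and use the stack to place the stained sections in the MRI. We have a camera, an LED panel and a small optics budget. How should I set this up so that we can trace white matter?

Spend most of your effort on the lamp position. A face-on photograph records tissue buried in the translucent wax. Reflection at exactly Brewster's angle isolates the surface, but gives faint anatomy under strong knife marks, probably because the wax's shine swamps light from the tissue. You want to be slightly off that angle.

1. Mount the block with its long axis horizontal. Put a broad, uniform panel on one side and the camera, with a telecentric lens, on the other. Set both at arctan(n) from the normal, where n is the wax's refractive index. This is about 57°.
2. Fit a polarizer that passes the s-polarized reflection, and trim until gray and white matter are both exposed.
3. Leave the camera and polarizer alone. Raise the panel a few degrees and aim it down at the block.
4. Photograph that face at several offsets. Go farther if stripes overwhelm the anatomy, and come back if buried tissue appears. Keep the best contrast with negligible show-through, even though some stripes remain.
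5. Lock the panel, then identify white matter anatomically. Gray and white can exchange brightness order when the light moves, so recheck thresholds after any adjustment.
6. Photograph a grid in the cutting plane and fit an affine transform to undo foreshortening. Collect the series, aligning frames only by translation along the microtome's travel.
7. Try normalizing each column against its neighbors, and separately try masking the stripes' Fourier band while sparing the center. Use median filtering with both and keep the cleaner result.
8. Inspect orthogonal views for smearing in depth, which suggests show-through, and compare boundaries with your myelin stains.
9. Register MRI to the stack nonlinearly in 3D using modality-independent neighborhood descriptors, then match sections in 2D. Expect poorer overlap for small structures.

Support for this lighting is qualitative and no universal offset is established, so practice on spare sheep tissue. Boundaries may remain less distinct than on MRI.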